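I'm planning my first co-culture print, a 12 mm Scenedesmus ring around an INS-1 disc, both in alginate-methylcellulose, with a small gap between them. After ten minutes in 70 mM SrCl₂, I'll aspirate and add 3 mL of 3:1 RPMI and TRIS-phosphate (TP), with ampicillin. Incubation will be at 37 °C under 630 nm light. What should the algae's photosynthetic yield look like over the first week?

Best answer: That depends on the moment where you "aspirate and add". You are taking an organism out of a treatment bath and putting it directly into a medium built mainly around its partner's needs. People usually judge such a medium by its contents, but how cells are introduced can also decide whether they live, and the outcome may stay hidden for days.

Your algae are the vulnerable party. Expect a normal-looking ring at first, and quite possibly no detectable yield by day four. By then you'd be tempted to blame the lamp, the temperature or the RPMI, although the algae can live with all three.

Going straight from strontium into RPMI-based medium can kill printed Scenedesmus, and a short stay in its own medium prevents it. Why is unknown. Prepare TP with 0.75 g/L sodium nitrate replacing the ammonium chloride, which would harm your INS-1 cells. With a proper soak, expect a yield of roughly 0.4, similar to prints kept in TP, though it may take four to seven days to get there. A half-minute rinse preserves only a small fraction of that. So as soon as you aspirate the strontium, cover the entire construct with TP, time five minutes, and then replace it with your blend.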